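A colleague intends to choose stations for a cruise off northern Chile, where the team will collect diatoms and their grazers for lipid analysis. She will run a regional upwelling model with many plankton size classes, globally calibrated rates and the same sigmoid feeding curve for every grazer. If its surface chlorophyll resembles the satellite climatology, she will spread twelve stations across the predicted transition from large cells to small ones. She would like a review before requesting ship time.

The stations depend on which cells hold the chlorophyll, and the proposed validation cannot tell her that. Her sigmoid curve gives every grazer the same low-prey refuge. In a comparable model of the California Current, that choice fits chlorophyll better than a plain Ivlev refuge, yet diatoms are the rarest group and tiny cyanobacteria lead for most or all of the year. Thresholds that rise with grazer volume make diatoms dominate that coast. Whether Chile behaves likewise is something her own runs must show.

She should first compare coastal biomass by group with local counts. If diatoms are about right, the plan can go ahead unchanged.

If they are too scarce, she should assign each grazer a threshold T = 0.012·V^0.27 mmol C/m³, with V its volume in µm³. A higher common threshold is a poor substitute, since even 1 mmol C/m³ leaves diatoms last in the California model.

Next she should compute X = max(F − T, 0), where F is preference-weighted total prey, and multiply each maximum grazing rate by X/(X + k)·(1 − exp(−ΛX)). Here k is the half-saturation constant and Λ = 1 m³/mmol C. Only the saturation and refuge factors are replaced.

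She then needs one rerun with everything else held fixed. A coastal column fed with upwelled nutrients will serve if computing time is short. She should compare diatoms, chlorophyll, the zooplankton-to-phytoplankton carbon ratio and zooplankton sizes with the matching sigmoid run and with observations. If the ratio is too low, she can try a coefficient of 0.025, which raises it and favors slightly larger plankton.

She should expect mainly nano- and microzooplankton, and the largest diatoms will probably still be missing, so net tows for big organisms should follow past surveys.

If diatoms fail to recover or the other measures are unacceptable, she should examine nutrient supply, growth and grazing rates, prey switching and mortality. Otherwise, she should adopt the new thresholds and place her twelve stations from the revised maps.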